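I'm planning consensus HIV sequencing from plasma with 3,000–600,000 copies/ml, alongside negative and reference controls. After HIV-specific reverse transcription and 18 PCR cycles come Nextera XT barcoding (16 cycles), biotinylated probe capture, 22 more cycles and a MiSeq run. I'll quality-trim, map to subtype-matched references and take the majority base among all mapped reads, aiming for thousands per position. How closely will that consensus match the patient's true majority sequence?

Your accuracy depends more on how many viral genomes enter the library than on the final read depth. After 56 PCR cycles, many reads will be copies of the same starting molecules, so thousands of reads do not represent thousands of independent observations. The question is whether that changes which base comes first.

Duplication is mostly indifferent to the base carried, so it adds noise without consistently favouring the wrong one. At 3,000 copies/ml, allowing for extraction and reverse transcription losses, you might have very roughly tens to a few hundred templates covering a position. With 30 effective templates, the sampling error on a variant at 80% is about seven percentage points, so it will almost always remain the majority. A 55:45 site could easily flip, but such sites are a small fraction of the genome. At the higher loads, even that uncertainty shrinks considerably. Removing duplicates by mapping coordinates would not fully recover the original molecules anyway, because your first PCR precedes fragmentation.

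Enzyme errors are a related concern. A reverse transcription or early PCR error can be copied many times, but it has to exceed the correct base to enter the consensus. That is plausible only where one or two templates account for most reads, which should be confined to poorly recovered regions in your weakest samples.

Primers, probes and mapping can also favour reference-like sequence. Capture tolerates mismatches and your references are subtype-matched, so the effect should be mainly local, particularly around insertions and deletions in the variable loops of env.

I would expect the consensus to match the patient's true majority sequence very closely, roughly 99.5% or better across well-covered, reliably aligned positions. Counting all reads is adequate for this purpose. The few discrepancies will concentrate at nearly evenly mixed sites, in the env loops and in the lowest-load samples, where a repeat extraction would identify uncertain calls.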